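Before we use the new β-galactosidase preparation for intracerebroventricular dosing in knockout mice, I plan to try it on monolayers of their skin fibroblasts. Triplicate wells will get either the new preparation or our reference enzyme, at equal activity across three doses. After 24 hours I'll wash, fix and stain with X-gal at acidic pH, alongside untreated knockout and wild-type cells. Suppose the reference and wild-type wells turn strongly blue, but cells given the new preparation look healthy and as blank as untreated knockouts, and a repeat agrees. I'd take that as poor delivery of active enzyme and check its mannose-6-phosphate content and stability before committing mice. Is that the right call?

Blue wild-type cells show that the fixation and acidic stain can reveal lysosomal β-galactosidase. Blue reference wells add that these knockout fibroblasts can take up supplied enzyme and hold it in active form at 24 hours. With triplicates, three doses and an agreeing repeat, a stray pipetting error is an unlikely explanation.

What else separates the new wells from the reference wells? Matching by activity means that protein mass, buffer and impurities may differ. A toxic contaminant could suppress uptake or strip the monolayer, but the cells look healthy. Inactive enzyme could compete for receptors, but that would itself be a delivery defect of the preparation.

Could the new enzyme be inside and working, yet invisible? Both preparations face the same fixative, substrate and pH, and nothing stated suggests that they are different kinds of enzyme. One that could not work under acidic conditions would be of little use in a lysosome anyway. X-gal is not very quantitative, so blank cells may conceal a little uptake. That limits the claim to poor delivery rather than none, but cannot erase the gap from a strongly blue reference at equal input.

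The remaining differences are the ones the experiment was meant to detect. The new enzyme may carry too little mannose-6-phosphate to enter efficiently, may lose activity in warm, near-neutral medium, or may be degraded quickly after entry. The stain cannot distinguish these, but your interpretation covers them all, and the proposed measurements address them directly.

Might fibroblasts misrepresent the brain? Uptake routes vary among cell types, but neurons also use mannose-6-phosphate receptors, so a clear failure here is reasonable grounds for withholding animals.

Yes, it is the right call. Hold the mice and examine phosphorylation and stability as you propose. Low mannose-6-phosphate would send you back to production or enrichment, while rapid loss of activity would point towards reformulation or a fresh batch.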